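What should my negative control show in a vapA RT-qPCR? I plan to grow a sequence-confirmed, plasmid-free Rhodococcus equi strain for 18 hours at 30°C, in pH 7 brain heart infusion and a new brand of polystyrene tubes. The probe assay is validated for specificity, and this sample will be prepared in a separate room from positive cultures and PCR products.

Best answer: Carryover is the usual fear with a negative, but your separate room addresses it.

Bringing in an unfamiliar product without an overlap is more interesting, because matching labels don't ensure matching effects on cells. One lot of the respiration blocker antimycin A can halt the division of heart-derived cells that tolerate other lots, and nobody knows why. Likewise, some lots of plastic tubes switch vapA on at 30°C, which is why controls that rely on cool growth belong in glass.

But induction needs a gene to act on. The vapA gene sits on the plasmid, and your strain has no plasmid, so no vessel can make it produce that transcript. Expect no specific vapA amplification, not even the low signal that a plasmid-bearing strain gives at 30°C. Chromosomal reference genes such as gyrB should still amplify. Use the new tubes and run the control as planned.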